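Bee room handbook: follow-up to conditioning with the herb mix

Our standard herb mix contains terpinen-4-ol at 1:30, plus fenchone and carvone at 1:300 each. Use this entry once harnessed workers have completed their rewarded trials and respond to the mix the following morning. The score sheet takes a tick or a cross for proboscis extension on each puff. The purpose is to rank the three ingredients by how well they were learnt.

Test all ingredients at 1:3000 as well as at training strengths.

1. Prepare each at 1:3000, 1:300 and 1:30. The stronger two can earn ticks even for poorly learnt ingredients, hiding differences.
2. Verify learning and discrimination at 1:3000 in spare bees, to exclude detection failure.
3. Pilot the series, since the tenfold margin rests on little evidence. Dilute further if everything matches the mix.
4. Work upwards without reward, briefly rewarding the mix between tests to limit extinction.
5. Rank by the proportions responding at the lowest level, where weak memories should drop out first.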